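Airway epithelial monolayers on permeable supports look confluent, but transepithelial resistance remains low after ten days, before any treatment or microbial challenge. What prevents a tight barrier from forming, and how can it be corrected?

Most often the cells have covered the membrane without maturing their junctions, because of cell type, passage or medium. A549 and BEAS-2B rarely become tight, so switch to Calu-3 or 16HBE14o- if you need a barrier. Primary cells should be early passage and moved from expansion to differentiation medium, since low calcium prevents junction assembly. They often need two to four weeks after airlift, so ten days may simply be early.

Rule out measurement error first. Use equilibrated electrodes, enough fluid in both chambers and a consistent temperature, then subtract a blank insert and multiply by membrane area. A few hundred ohm cm² is respectable for primary airway cultures.

The next suspect is small gaps, especially at the rim, from sparse seeding, poor coating or pipette scratches. Reseed on collagen-coated 0.4 µm inserts at roughly 200,000 to 400,000 cells/cm², and feed every two days without touching the membrane. Test for mycoplasma if a previously reliable culture has deteriorated.

To distinguish these, measure 4 kDa FITC-dextran passage and stain one insert for ZO-1 and nuclei. Low leakage with continuous junctions points to the measurement, local holes to seeding or damage, and widespread broken staining to the cells or medium. If resistance isn't rising after another week or two in the right medium, restart from an earlier vial or another donor.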